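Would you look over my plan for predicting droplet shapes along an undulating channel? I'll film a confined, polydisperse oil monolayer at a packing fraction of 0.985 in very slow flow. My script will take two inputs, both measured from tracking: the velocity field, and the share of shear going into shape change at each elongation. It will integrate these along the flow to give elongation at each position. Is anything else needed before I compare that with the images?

Your two inputs are enough. Extra care is needed when a vertex model predicts yielding in a layer like this, because it must assume a contact length at which neighbors swap. The classical choice, where junctions touch, misses the yield values, so its prefactor needs fitting. Your script assumes no such length. The measured share already includes the rearrangements, whenever they are triggered.

1. Measure the packing fraction in each movie. Denser layers stretch further before yielding, so pool only movies with similar packing.

2. Outline and track the droplets. Calculate local shear rates from the velocity gradients, and elongation along the shear direction from the outlines. Use matching strain conventions, so that purely elastic deformation gives a share of one.

3. Confirm that the flow is quasistatic by checking that a slower run gives essentially the same shapes at the same positions.

4. Bin the data by elongation and calculate the share of shear taken up by shape change, which is the reversible fraction. Keep the sign of elongation relative to the current shear, since your channel alternately stretches and relaxes the droplets. If you want a yield elongation, read it where the fraction equals 0.5.

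5. Start from the measured inlet shapes and follow the flow in small time steps. At each step, add the shear increment multiplied by the reversible fraction at the current elongation. Account for local rotation wherever it is appreciable.

6. Compare predicted and observed mean elongations along the channel, preferably including a movie that wasn't used to build the curve. Agreement shows that the analysis is working. If they differ, inspect the outlines, velocity gradients and packing variations.

You have no cutoff to calibrate and no need to resolve the instant of contact collapse. Run the script as planned.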